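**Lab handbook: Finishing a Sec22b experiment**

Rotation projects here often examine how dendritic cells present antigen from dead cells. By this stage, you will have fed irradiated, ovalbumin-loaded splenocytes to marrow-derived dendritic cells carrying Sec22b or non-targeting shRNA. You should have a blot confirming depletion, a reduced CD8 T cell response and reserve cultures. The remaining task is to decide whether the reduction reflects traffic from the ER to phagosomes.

Most people first stain the ER, ERGIC, Golgi and lysosomes, and accept intact organelles as evidence of a specific delivery defect. That panel omits storage endosomes, which Sec22b shRNA can nearly abolish. These carry syntaxin 6 and the peptide-trimming enzyme IRAP (insulin-regulated aminopeptidase). IRAP loss is enough to hasten phagosome maturation and reduce cross-presentation with ER delivery intact.

1. **Pair Sec22b staining with IRAP and syntaxin 6.** The second marker shows whether more than IRAP is lost. Include GM130 for Golgi changes, TAP1 as an unchanged reference and, space permitting, EEA1 for selectivity.
2. **Record at least ten confocal planes per stack.** Avoid saturation and lock the settings across conditions so that intensities are comparable.
3. **Graph each cell's mean marker intensity against its Sec22b.** This is the decisive step, because variable silencing reveals dose dependence. With depletion, expect strong positive relationships for IRAP and syntaxin 6, a weak one for EEA1 and a negative one for GM130. Normal IRAP and syntaxin 6 make this confounder unlikely.
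4. **Locate the syntaxin 6.** Its trans-Golgi pool complicates the total. Divide integrated density by area outside and inside the Golgi on sum projections, then compare outside-to-inside ratios to distinguish movement from overall loss.
5. **Time maturation if endosomes are depleted.** Cellular LAMP1 cannot report this. Follow a 20-minute ovalbumin bead pulse with a zero- or 40-minute chase, isolate phagosomes, and measure LAMP1, Rab7 and ovalbumin by flow cytometry. Early recruitment and rapid degradation fit IRAP deficiency.
6. **Assay phagosomal calnexin or TAP.** This tests ER delivery directly. Ideally, run IRAP knockouts too, since inhibitors do not reproduce their faster maturation.
7. **Rescue endosomes and presentation with shRNA-resistant Sec22b, or confirm by knockout.** Support for the endosome effect is limited to one hairpin that may hit other targets.

Record any IRAP loss as a possible contributor of unknown size, since its causal role here is unproven.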